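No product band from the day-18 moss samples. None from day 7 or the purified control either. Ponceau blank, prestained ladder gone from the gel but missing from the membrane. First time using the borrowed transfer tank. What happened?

The transfer almost certainly ran backwards, sending your proteins into the buffer. The ladder vanished too, so this says nothing about expression. You'll need a fresh gel.

1. Put the membrane between the gel and the positive electrode. Check the cassette, electrode insert and leads, since colour conventions vary between tanks.
2. If using PVDF, wet it in methanol first. Unwetted PVDF binds almost nothing and is the next likeliest cause.
3. Use fresh Towbin buffer with 20% methanol and no SDS, typically at 100 V for an hour, chilled, in a mini tank. Over-transfer rarely removes every ladder band.

Before spending more sample, transfer just ladder with a membrane on each side of the gel, labelled in pencil. Whichever picks up the colour marks the correct side.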